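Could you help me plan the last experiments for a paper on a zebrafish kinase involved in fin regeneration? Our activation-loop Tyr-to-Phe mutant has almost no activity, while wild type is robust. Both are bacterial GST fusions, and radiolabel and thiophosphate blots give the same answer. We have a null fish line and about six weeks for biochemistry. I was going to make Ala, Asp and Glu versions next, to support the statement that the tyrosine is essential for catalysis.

Spend those weeks testing your existing mutant with a second tag and with the tag removed. A Tyr-to-Phe protein can look dead on GST and still work on MBP, with nothing unusual in the wild-type controls to warn you. Your two readouts share a construct, and three more GST mutants would leave the same question open.

Start by putting wild type, the Phe mutant and a kinase-dead version into both GST and MBP vectors with cleavable linkers. Keep the backbones and growth conditions as similar as possible. Purify all six together, then repeat from fresh cultures so that you know the variation between batches.

Digest some of each protein and separate the kinase from its tag. Keep track of which fusion it came from, because it may retain the folding or phosphorylation it acquired in the bacteria.

Next, run autophosphorylation and substrate time courses at matched molar concentrations, and use only the linear portions. For every format, work out (mutant rate − dead rate)/(wild-type rate − dead rate).

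If that fraction is always close to zero, you can say that the tyrosine is required in vitro. If activity returns in another format by more than batch variation explains, describe the effect as construct-dependent. Then use size-exclusion chromatography, thermal unfolding and mass spectrometry to examine aggregation, stability and loop phosphorylation. Don't simply believe the active version, since MBP could mask a defect just as GST could magnify one. The evidence for this behaviour is limited, and your original result may well hold.

Finally, express mutant and wild type from the native promoter in your null fish and verify similar protein levels. Failed rescue would show that the residue matters to the animal, though its role could be regulatory.

Leave Asp and Glu for later. They can inactivate a kinase at a position that accepts Phe, and they cannot demonstrate phosphorylation.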